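A trace of the hormone αMSH, too little to switch on pigment genes, can make an apparently inactive extract induce them strongly. The extract amplifies a signal normally supplied by neighbouring skin cells, which the dish lacks. Any treatment that modifies a response can look inert when nothing triggers that response.

**Exercise**

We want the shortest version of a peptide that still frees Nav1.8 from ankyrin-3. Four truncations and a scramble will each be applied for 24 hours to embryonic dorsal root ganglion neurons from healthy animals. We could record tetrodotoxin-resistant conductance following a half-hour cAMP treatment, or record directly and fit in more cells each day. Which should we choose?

**Solution**

Direct recording examines a modifier with no response under way, so active and inactive candidates will look alike. The peptides stand where the extract did, and cAMP where the hormone did. Without it, we would wrongly decide that every truncation had destroyed activity.

Choose the first design. Releasing Nav1.8 from ankyrin-3 reduces conductance in sensitized or injured neurons and not in resting ones, probably because the anchor retains channels that stimulation brings to the surface.

After pretreatment, apply 250 µM 8-Br-cAMP for 30 minutes at 37°C and record without delay. Do not copy the pigment assay's subthreshold dosing, because this stimulus must raise conductance above that of unstimulated scramble controls. Include full-length peptide, and keep the shortest version that clearly lowers conductance against stimulated scramble.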